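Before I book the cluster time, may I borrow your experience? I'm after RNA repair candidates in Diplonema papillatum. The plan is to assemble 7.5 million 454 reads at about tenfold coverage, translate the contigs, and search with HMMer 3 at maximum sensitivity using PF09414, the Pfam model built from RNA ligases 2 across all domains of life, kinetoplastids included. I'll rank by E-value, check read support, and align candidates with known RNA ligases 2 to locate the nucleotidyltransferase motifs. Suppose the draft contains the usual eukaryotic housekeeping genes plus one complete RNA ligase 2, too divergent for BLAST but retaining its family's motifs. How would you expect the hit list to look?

What catches my eye is that RNA ligase 2 shares its nucleotidyltransferase motifs with DNA ligases and mRNA capping enzymes, and your draft will contain both. Could they crowd out the real thing at maximum sensitivity? They would have to match the profile about as well as a true family member does. But the shared motifs are short, and the model scores the whole domain, including family-specific residues and spacing. Turning off the filters lets more weak matches through without raising their scores, so I doubt they will compete.

Being missed by BLAST doesn't worry me either. A profile rewards conserved positions and tolerates change elsewhere, and this one spans a broad family, including Diplonema's kinetoplastid relatives.

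So I'd expect a short list with your ligase on top, at a clearly significant E-value, and its alignment covering much of the domain. Below a gap, you may see marginal, partial matches to other nucleotidyltransferases and unrelated sequences. Your alignment should then locate the catalytic lysine in motif I and the downstream motifs. I'd book the time.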